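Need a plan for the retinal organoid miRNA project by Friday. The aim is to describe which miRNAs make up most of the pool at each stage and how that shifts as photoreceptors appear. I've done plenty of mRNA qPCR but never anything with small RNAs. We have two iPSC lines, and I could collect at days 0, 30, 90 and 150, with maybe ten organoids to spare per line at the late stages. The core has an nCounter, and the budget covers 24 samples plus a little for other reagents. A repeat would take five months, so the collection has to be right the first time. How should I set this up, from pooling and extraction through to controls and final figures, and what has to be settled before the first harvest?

I'd run two lines at four stages from three independent differentiations, giving 24 samples. First settle whether nCounter can answer your question. It measures change well, but probe efficiencies differ, so counts are not true shares of the pool. If composition is the priority, price small RNA sequencing with randomized adapters instead.

1. Before harvesting, confirm that the core can supply the miRNA assay, and which version. Ask for existing retina or neural data showing that miR-183, miR-96, miR-182, miR-124, miR-9 and miR-204 actually give signal, since a listed probe can still fail. The human v1 kit can miss miR-124 even when it dominates neurons. Other versions may be fine, but budget for miR-124 qPCR until you know.

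2. Pool three organoids per late sample and five to ten at day 30, using fixed morphological criteria. If ten must cover both late stages, test whether single organoids yield enough. Pools from one differentiation don't replace independent batches.

3. Photograph, rinse in cold PBS, trim off pigmented tissue consistently, homogenize in 700 µl QIAzol and store at minus 80. Fix a sibling organoid for CRX and recoverin staining.

4. Extract with miRNeasy Micro in mixed-stage batches, because ordinary RNA columns lose miRNAs. Rehearse on spare material now. You need 100 ng in 3 µl, with A260/230 ideally above 1.8, as carryover inhibits ligation. Bank the rest of every sample for qPCR.

5. Balance lines and stages across both 12-lane cartridges. I'd swap one day 0 replicate per line for human retina RNA and an equimolar synthetic miRNA pool, which expose weak probes.

6. Check ligation controls, set background from the negatives, normalize on well-detected miRNAs and use limma with line and stage, blocking on differentiation. Expect miR-302 to fall and the miR-183 cluster to rise.

7. Spend the spare money on miRNA qPCR with synthetic standard curves for about five miRNAs, prioritizing any unexpectedly missing and including two anchors that count well at each stage. If the panel misses an abundant miRNA, every other share is inflated. Multiply each anchor's counts by the qPCR ratio of target to anchor in that sample, substitute the average and recompute shares. Your usual mRNA qPCR for CRX and RCVRN will confirm staging.

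For figures, show a PCA, the top fifteen miRNAs per stage labelled as shares of panel counts, a heatmap of changes and photoreceptor miRNA trajectories for each line. Mark any qPCR-derived values as estimates.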